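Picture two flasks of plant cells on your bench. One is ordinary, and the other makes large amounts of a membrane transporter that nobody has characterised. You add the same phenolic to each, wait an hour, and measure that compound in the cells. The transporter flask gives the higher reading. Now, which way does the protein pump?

You can't tell yet. These cells may have put sugars on most of what entered, and your assay missed all of that. An exporter can run down this big reserve even as the little free pool goes up. So count every form, in moles, in the cells and in the liquid around them. Check that both flasks account for a similar share of your dose. Then divide the amount inside by the amount inside plus outside. Less kept and more outside than the control argues for export, and the opposite argues for import.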